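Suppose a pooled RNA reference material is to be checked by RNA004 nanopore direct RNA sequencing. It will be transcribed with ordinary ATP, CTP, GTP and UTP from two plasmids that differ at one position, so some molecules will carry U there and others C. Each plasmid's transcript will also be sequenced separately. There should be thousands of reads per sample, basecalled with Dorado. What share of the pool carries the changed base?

The usual approach is to count the reads showing C at the reference U. Its flaw appears when that count stands in for pseudouridine, because some fully modified synthetic sites yield hardly any C calls on RNA004. Labs differ on this, so anyone mapping that modification should check mismatch and Dorado's modification calls at known sites.

This pool, however, is made from four ordinary nucleotides and contains no pseudouridine. The changed base really is cytidine, so counting Cs measures the thing we want. Only routine basecalling error needs correcting.

Let f be the share of molecules carrying C. Each read comes from one of the two kinds of molecule. A true C is read as C with probability a, and a true U is read as C with probability b. The expected C fraction in the pool is the sum of these two contributions:

c = fa + (1 − f)b.

Collecting the terms in f gives c − b = f(a − b), and therefore

f = (c − b)/(a − b).

Every quantity on the right can be measured.

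1. Basecall all three samples with the same model and align them to the U-containing reference. Use identical filters so that the error rates carry over between samples.
2. In each sample, divide the number of C calls at the position by the number of reads spanning it. Keep deletions and other bases in the denominator throughout.
3. Take b from the pure U transcript, a from the pure C transcript and c from the pool.
4. Calculate f. When a is near one and b is near zero, it will be close to the raw C fraction.
5. Resample the reads of all three samples and recalculate f to obtain a confidence interval.

Report f and its interval as the pool's composition, using the ordinary base calls with no modification model.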